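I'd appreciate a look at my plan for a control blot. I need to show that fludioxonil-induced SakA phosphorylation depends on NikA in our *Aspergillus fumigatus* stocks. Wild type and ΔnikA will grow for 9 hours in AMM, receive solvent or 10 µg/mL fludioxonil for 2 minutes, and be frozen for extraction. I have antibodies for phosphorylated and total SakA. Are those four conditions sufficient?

Yes, they are. Lower doses become necessary with 18-hour mycelium in glucose minimal medium with yeast extract, treated for 15 minutes. There, ΔnikA partly induces SakA targets at 10 µg/mL, and its dependence shows cleanly at 0.1 or 1 µg/mL. You have 9-hour AMM cultures and a 2-minute exposure, where phosphorylation requires NikA even at 10 µg/mL.

1. Grow the strains side by side from equal inocula, with three independent cultures per condition.
2. Match the solvent volumes and stagger the additions so that every sample gets exactly 2 minutes.
3. Harvest quickly and identically, then freeze at once, since handling stress can activate SakA.
4. Extract cold with phosphatase inhibitors, load equal protein, and probe for phosphorylated and total SakA.
5. Compare each treated sample with the same strain's solvent control, and check both baselines against untreated wild type.

Keep your dose. If phosphorylation rises in wild type and not in ΔnikA, report that the response requires NikA under these conditions.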